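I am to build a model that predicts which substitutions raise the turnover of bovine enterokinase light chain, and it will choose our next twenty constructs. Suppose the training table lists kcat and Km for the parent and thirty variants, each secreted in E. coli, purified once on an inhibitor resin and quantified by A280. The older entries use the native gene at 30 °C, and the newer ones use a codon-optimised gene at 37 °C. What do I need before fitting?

I need to know that the kcat column describes the mutations. With this enzyme, changing the codons or expression temperature can move apparent kcat severalfold for an identical protein, even after affinity purification. That might reflect the active fraction, or just batch scatter and poor fits. Either way, my model could credit a production difference to whichever substitutions appear in the newer entries.

I won't discard the table yet, since the shift isn't known to reproduce between preparations. I'll purify the parent at least twice under each condition and compare low-substrate specific activity and fitted constants on one plate.

If conditions differ more than replicates, the panel needs one coding background, temperature, host, induction and purification. If replicates scatter widely, preparation and quantification need work first. If only kcat and Km move, in step, I'll train on kcat/Km.

Even matched ratios can reverse under another condition. Before ordering anything, I'll therefore remake the most influential variants beside the parent, in independent matched preparations at both temperatures, and titrate their active sites if I can.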